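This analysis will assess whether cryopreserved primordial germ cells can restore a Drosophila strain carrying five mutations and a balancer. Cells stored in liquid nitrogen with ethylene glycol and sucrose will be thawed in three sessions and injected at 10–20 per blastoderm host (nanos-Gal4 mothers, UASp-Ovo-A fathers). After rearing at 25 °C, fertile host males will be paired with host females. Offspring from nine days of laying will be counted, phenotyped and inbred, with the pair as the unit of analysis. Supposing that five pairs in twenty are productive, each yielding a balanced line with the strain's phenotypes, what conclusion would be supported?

Both parents in each pair are hosts whose own germ cells should have been eliminated by Ovo-A, so fertility alone would be ambiguous if a few of those cells escaped. The phenotyping resolves this. Host gametes do not carry the donor's set of five mutations and balancer. Escape in both parents would give offspring without the strain's phenotypes, and escape in one would give offspring in which the recessive markers were masked, followed by segregation on inbreeding. Neither would pass for offspring that show the full phenotype and breed true. Host escape therefore cannot account for five balanced lines with the strain's phenotypes, and these will be scored as donor-derived.

Recovery will be reported as five of twenty pairs, or 25%, with an exact 95% interval of roughly 9–49%. Offspring counts over the nine days will describe each pair's output and will not be treated as independent successes. Results will also be listed by thaw session, although five productive pairs are too few to compare sessions usefully. Because males are selected for fertility, the rate applies to the pairs tested, and the number of embryos injected will be given alongside it.

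The supported conclusion is that the cryopreserved cells produced functional eggs and sperm and restored the strain, with its five mutations and balancer, directly from crosses between hosts, in about one pair in four.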